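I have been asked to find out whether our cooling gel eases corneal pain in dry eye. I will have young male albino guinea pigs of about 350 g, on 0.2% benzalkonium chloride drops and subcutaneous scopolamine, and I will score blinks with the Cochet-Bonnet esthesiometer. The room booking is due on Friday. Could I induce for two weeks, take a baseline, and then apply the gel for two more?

I need five weeks. In practice, these corneas go nearly numb around day 10, with swelling and sometimes ulcers, and are hypersensitive by day 21. My two-week baseline could catch the numbness, and I might wrongly write the nerves off as lost. I'll agree monitoring and humane endpoints with our vet, then dose through that stretch as welfare permits. Nobody has compared start days, but day 21 works. I'll take the baseline then, randomize once ulcers have largely healed and sensitivity exceeds the saline group's, and test the gel against untreated model animals on days 22 through 35, with induction still running.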